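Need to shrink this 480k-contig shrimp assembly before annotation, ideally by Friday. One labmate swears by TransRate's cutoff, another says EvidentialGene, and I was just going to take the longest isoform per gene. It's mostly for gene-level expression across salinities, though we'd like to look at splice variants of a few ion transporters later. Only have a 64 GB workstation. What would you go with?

I'd use EvidentialGene, which selects on coding sequence and retains alternative isoforms. TransRate's cutoff can discard real, weakly expressed genes.

1. Run tr2aacds on the full assembly with about 50 GB of memory. It should finish within a day.
2. Compare arthropod BUSCO completeness before and after, accepting a loss of a point or two, and check that your transporters survived.
3. Annotate the main transcripts, quantify against main plus alternates with Salmon, and sum to genes with tximport.

Keep the original assembly for the splicing work, since variants differing only in their UTRs may be dropped. If installation threatens Friday, annotate the isoform with the longest ORF per gene and quantify against the full assembly.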